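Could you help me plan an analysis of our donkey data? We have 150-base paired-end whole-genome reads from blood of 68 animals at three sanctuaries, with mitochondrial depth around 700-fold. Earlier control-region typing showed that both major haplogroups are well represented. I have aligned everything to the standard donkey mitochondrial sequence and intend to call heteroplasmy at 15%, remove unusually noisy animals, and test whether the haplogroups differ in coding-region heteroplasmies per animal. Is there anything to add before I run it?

The essential addition is a reference for each haplogroup. On the standard sequence alone, donkeys from the other haplogroup are likely to show extra heteroplasmies, sometimes dozens or more, even at your depth and threshold. You could report a false difference or remove much of one group as noisy.

First, use your present alignments to make a coding-region tree and confirm each animal's haplogroup. Retain all 68 at this stage.

Second, select one complete mitogenome close to the root of each haplogroup. It should be free of gaps, nonsense variants and clustered reversions, and have few private mutations.

Third, map every donkey to each of the two separately, changing nothing else. Remove duplicates and use properly paired primary alignments with mapping quality over 30. Set minimum base quality to 20, minimum depth to five and minimum minor allele fraction to 0.15.

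Fourth, count mixed and missing coding sites in both runs. Within each haplogroup, compare the runs with a Wilcoxon signed-rank test. If each group has lower counts on its own reference, reference choice is biasing the calls.

Fifth, carry forward only each animal's matched alignment, and compare the haplogroups with a rank-sum test. This is the comparison that addresses your question.

Sixth, exclude animals whose mixed or missing count exceeds the upper quartile plus 1.5 interquartile ranges. Use shared limits where the groups' distributions agree and separate limits where they differ. Because heteroplasmy is your outcome, present the test both with and without these animals.

Should a difference vanish on remapping, describe it as a likely artifact without claiming that the groups are proven equal. Leftover calls could still come from contamination or mitochondrial insertions in the nuclear genome. This advice rests on a single pipeline whose calls were not independently confirmed, so include your own two-way mapping results in the report.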